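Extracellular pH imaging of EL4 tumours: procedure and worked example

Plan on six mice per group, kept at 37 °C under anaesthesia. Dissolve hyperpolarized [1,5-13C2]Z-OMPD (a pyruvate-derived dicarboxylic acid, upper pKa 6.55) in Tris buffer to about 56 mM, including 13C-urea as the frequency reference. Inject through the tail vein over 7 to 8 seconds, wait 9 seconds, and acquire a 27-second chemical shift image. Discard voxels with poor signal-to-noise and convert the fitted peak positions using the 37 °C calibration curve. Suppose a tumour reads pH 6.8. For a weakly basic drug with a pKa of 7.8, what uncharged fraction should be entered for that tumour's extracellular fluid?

I need to know first whether 6.8 belongs to the extracellular fluid. The peak position reports the probe's protonation wherever the molecules happen to be, so signal from inside cells could mislead me. At this pH, though, the probe carries one or two negative charges and has only about half a minute to cross membranes. Substantial uptake seems unlikely, and cytosol at roughly pH 7.2 would raise the reading rather than invent acidity.

Blood is the other possible contributor, because imaging starts soon after injection. With a pKa of 6.55, the probe is about 12% protonated at pH 7.4 and 36% at pH 6.8. Tumour vessels typically occupy a few percent of the volume, against a much larger interstitium that small molecules enter readily, although the bolus favours blood early on. If a fifth of the signal came from blood and merged into one peak, a reading of 6.8 would correspond to an interstitial pH near 6.7. That is a modest correction, and I have no measured blood contribution to justify applying it.

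I also wonder whether the injection changes the pH it measures. The 56 mM solution should dilute to roughly a millimolar or a few millimolar in the tumour, against much more bicarbonate and other buffering, so I expect little disturbance. If the tumour were not acidic, I would see a peak near the blood position. Weak delivery would give poor signal and discarded voxels, and urea corrects for local field offsets, so neither readily mimics a real reading of 6.8.

I would therefore use 6.8 with the drug's own pKa. For a weak base, the uncharged fraction is 1/(1 + 10^(7.8 − 6.8)), or 1/11, so I would enter 0.091, about 9%. An uncertainty of 0.1 pH unit would give roughly 7 to 11%.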